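What does a good control prove?

An enzyme used to open DNA adapters for sequencing can cut a buffer control almost completely, yet leave most adapters in a real preparation closed. Carryover probably inhibits it, although the culprit is unknown.

Standards for an enzymatic glutathione assay can also behave well while solvent-extracted blood reads low, probably because residual solvent hampers the enzyme. Neither control experiences what accompanies the sample, so neither can vouch for it.

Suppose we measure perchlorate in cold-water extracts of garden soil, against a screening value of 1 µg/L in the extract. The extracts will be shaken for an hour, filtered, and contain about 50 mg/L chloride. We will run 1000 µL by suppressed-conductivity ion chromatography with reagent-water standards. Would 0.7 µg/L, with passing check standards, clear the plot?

These checks also bypass the sample's other ingredients, and so would miss any suppression. Soil salts stand in for the carryover, though they would distort a peak instead of slowing an enzyme. The plot could be wrongly cleared.

Drinking-water anions alone can lower perchlorate readings near 1 µg/L by 30–50%, worsening with larger injections and lower levels. Reports conflict, and for soil this is only a suspicion, so check:

1. Spike a similar perchlorate-free extract at 1 µg/L.
2. Calculate recovery against an equal clean standard at the same volume.
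3. Divide the sample reading by that fraction.
4. Confirm borderline results and probable exceedances by mass spectrometry.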